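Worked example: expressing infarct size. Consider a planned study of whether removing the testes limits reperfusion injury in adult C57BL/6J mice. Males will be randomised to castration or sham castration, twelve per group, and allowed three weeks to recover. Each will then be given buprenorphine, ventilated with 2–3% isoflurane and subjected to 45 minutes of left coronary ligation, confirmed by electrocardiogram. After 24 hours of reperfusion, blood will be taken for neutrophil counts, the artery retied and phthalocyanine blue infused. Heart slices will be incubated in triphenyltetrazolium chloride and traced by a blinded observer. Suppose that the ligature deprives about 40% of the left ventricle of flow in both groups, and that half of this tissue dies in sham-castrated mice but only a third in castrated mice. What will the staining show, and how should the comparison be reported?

A myocyte in a castrated mouse reaches surgery after three weeks with very little testosterone. Its counterpart in a sham mouse may see testosterone fall during anaesthesia, opioid treatment and recovery, which could narrow the hormonal contrast. To erase that contrast, however, the fall would have to undo weeks of differing gene expression before the injury was determined. Much of the lethal damage occurs during the 45 minutes of ischaemia and the first minutes of reflow, so this is unlikely. Later suppression might modestly reduce the difference, but would not invalidate a comparison of castration with sham surgery.

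Once the ligature tightens, the cell stops contracting, loses ATP and becomes acidic. Reflow brings calcium overload and oxidants, and its mitochondria either recover or fail. A freshly killed cell could retain enough dehydrogenase activity to reduce tetrazolium and appear alive, but 24 hours of reperfusion allows ample loss of enzymes and cofactors. Surviving cells retain both through the brief religation and prompt slicing, so the stain should separate the two populations well.

The slices will therefore show blue myocardium outside the occluded territory, brick-red surviving tissue within it, and pale infarct. Red and pale tissue together form the area at risk. In sham mice, about 60% of the left ventricle will be blue, 20% red and 20% pale, compared with 60%, 27% and 13% in castrated mice. The primary result should be infarct size as a percentage of the area at risk, weighted by slice mass: 50% versus 33%, a reduction of about 17 percentage points, or one third, reported with its confidence interval. The area at risk, 40% of the ventricle in both groups, should appear alongside it to show that the insults were comparable. This supports the conclusion that castration limits infarction after ischaemia and reperfusion.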